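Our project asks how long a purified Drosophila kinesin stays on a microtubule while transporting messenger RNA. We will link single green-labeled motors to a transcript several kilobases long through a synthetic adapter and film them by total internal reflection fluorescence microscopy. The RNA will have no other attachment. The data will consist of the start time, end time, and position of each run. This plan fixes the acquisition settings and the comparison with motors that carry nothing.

**Expectation.** Negligible drag does not guarantee equal durations. Bulky RNA slows a detached motor's diffusion, which may allow rebinding between frames and merge runs. We provisionally expect 1.5 times the bare duration. That figure rests on limited evidence for kinesin-1 with 3 kb DNA and may not transfer.

**Acquisition.** RNA will carry a second color so that colocalized runs are scored separately, with RNA-free motors as internal controls. Pooling would dilute the difference. Movies, illumination, and microtubule lengths will accommodate the tail of a distribution with twice the bare mean.

**Estimation.** We will fit both populations with one minimum duration and bootstrap R = τ_cargo/τ_bare. Assuming brief gaps and unchanged intrinsic detachment, p = 1 − 1/R estimates the probability that RNA converts an escape into unseen rebinding. Single-exponential fits will not count against this explanation.

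**Controls.** We will check for unchanged velocity and for sticking by RNA alone. Shorter transcripts or higher salt should reduce R if rebinding is responsible.

**Scope.** We will report both durations. R will not be applied to tethers under tension, where recoil exposes detachments as slips.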